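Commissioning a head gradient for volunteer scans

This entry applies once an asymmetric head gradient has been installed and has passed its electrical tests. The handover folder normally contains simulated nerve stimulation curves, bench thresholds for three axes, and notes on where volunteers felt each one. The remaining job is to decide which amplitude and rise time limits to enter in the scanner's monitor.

Entering bench values less 20% is customary, but it can leave the face-stimulating axis, typically left-right, above its true median even when the other axes check out.

1. Measure that axis in the scanner first, because agreement between bench and simulation does not establish its limit.
2. Enroll 20–30 people spanning the intended ages. Thresholds rise with age, and recalling the bench group preserves its bias.
3. Insert each person to the deepest working position in the actual RF coil, and image the glabella's offset from isocenter. One unnoticed centimeter outward can add around 20 mT/m.
4. Approach first sensation in progressively smaller steps at several rise times, noting its location, to trace the threshold curve.
5. Repeat 2 and 4 cm footward, because that slope is known from only one coil.
6. Fit a logistic model with amplitude, rise time, age, offset, and the last two's interactions with rise time. Retain nonresponders, since dropping them biases thresholds downward.
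7. Enter limits below the median for the youngest intended age at full depth, because half feel the median.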